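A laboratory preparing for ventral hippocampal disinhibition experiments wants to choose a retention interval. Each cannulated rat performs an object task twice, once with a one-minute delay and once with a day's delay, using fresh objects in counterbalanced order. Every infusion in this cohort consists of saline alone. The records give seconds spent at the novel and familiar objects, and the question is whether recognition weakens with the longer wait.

Let total exploration be T and the novel object's share be p. Then N = pT and F = (1 − p)T, so (N − F)/(N + F) = 2p − 1. Total exploration cancels, but anything altering p remains.

Ventral picrotoxin could alter p through seizure activity or reduced sampling, even at nominally subconvulsive doses. These rats received only saline, so that route is closed. Compare the paired indices and read a decline as forgetting. Drug findings differ across laboratories, so check for both effects when picrotoxin is introduced.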